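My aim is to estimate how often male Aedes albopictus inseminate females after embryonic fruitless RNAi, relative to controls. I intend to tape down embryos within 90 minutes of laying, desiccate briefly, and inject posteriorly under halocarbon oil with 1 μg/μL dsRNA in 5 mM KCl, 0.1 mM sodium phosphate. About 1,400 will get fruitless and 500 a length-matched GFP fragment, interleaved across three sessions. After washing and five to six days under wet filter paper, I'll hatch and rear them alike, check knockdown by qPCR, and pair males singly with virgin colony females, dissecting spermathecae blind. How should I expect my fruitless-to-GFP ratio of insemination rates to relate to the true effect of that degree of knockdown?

The long gap between injection and mating stands out, because a single embryonic dose may have largely faded by the time fruitless shapes the male nervous system. That could make the knockdown weak, but you are asking about the effect of whatever knockdown you achieve, and you are measuring it. Take the qPCR samples from male pupae and adult heads so that they describe the relevant stages.

Injection injury, desiccation, oil and general responses to dsRNA are shared with the GFP group, while interleaving and blind dissection take care of session and scoring effects. The unequal embryo numbers affect only precision.

I would therefore expect your ratio to be a fair estimate of the true effect among surviving males, with no substantial built-in bias either way. Insemination rates of 40% and 80%, for example, would mean that this knockdown roughly halves success. Give a confidence interval based on the males tested, allowing for session. If transcript levels have recovered, a ratio near one would correctly describe that weak knockdown.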